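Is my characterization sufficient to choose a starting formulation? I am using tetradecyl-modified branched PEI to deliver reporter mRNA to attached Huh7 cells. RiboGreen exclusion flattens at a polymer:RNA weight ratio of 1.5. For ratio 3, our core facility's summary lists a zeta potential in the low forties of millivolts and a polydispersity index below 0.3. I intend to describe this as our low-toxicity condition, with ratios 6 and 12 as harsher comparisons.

Ask the facility for the diameters before assigning those labels. Polydispersity describes the breadth of a distribution, zeta potential reflects charge, and RiboGreen reports accessible RNA. All three can look fine in a preparation of micron-sized aggregates.

With lipid-modified PEI, dispersion can take considerably more polymer than binding. Ratio 3 might consequently transfect more strongly and kill more cells than either comparison. Sedimentation is the probable explanation, since a 1,000 nm particle sinks sixteen times faster than an equally dense 250 nm one.

Have all three ratios sized at the time after mixing when you would add them to cells, ideally also in medium. Should ratio 3 be large, repeat that exact recipe in pH 5.4 buffer. Compare size and viability with the original at matched RNA dose, controlling for buffer alone and polymer alone. Improvement in both suggests aggregation was doing harm.

Start with whichever dispersed ratio gives adequate expression and healthy cultures. Little evidence exists on how cutoffs transfer between polymers, and if all three are small, your original ranking may hold.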